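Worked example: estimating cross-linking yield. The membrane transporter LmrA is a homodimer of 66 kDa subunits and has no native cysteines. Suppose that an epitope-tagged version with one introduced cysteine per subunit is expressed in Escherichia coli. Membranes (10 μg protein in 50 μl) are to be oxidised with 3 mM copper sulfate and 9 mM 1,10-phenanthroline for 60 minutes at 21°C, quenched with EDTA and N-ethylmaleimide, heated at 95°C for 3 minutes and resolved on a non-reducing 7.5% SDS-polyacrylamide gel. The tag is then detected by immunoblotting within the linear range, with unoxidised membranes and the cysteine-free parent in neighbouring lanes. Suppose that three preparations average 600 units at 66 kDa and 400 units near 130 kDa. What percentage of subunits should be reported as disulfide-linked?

Let's start with what the antibody sees, which is one tag per subunit. A dimer carries two tags, so intensity already counts subunits, and we don't halve the upper band.

What else could put tag near 130 kDa? Copper oxidation can damage proteins, and heating can aggregate membrane transporters. If there were no disulfide at all, such a band would also appear in the oxidised, equally heated cysteine-free parent, while a heating artefact would show in the unoxidised lane too. We have both comparisons. Background would need to be around 50 units to shift our answer by five points, which would be easy to see. Aggregation also tends to give smears or material in the well, and we have no indication of either.

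Could we be hiding dimer? Larger species can transfer less efficiently, but 130 kDa from a 7.5% gel is routine. Even a 10% relative loss would move the result by only two or three points.

So we calculate 400/(600 + 400) and report about 40% of subunits as disulfide-linked, with the control lanes expected to be essentially clear at 130 kDa.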